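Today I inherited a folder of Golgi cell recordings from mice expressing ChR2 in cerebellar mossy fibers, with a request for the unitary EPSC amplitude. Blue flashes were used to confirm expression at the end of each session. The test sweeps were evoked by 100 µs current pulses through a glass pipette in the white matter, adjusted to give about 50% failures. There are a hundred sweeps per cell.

Can I trust successes recorded at threshold? They can be late and miniature-sized when brief, weak light drives a terminal directly, and then I would need the plateau of each terminal's recruitment curve. Evidence for that is mixed, so I'd test it in any optical dataset.

These sweeps, though, were evoked electrically in the white matter. A fully formed spike reached a resting terminal, and ChR2 played no part. Ordinary minimal stimulation analysis applies. I'll confirm consistent latency and a single response step, exclude failures, and average each cell's successes.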